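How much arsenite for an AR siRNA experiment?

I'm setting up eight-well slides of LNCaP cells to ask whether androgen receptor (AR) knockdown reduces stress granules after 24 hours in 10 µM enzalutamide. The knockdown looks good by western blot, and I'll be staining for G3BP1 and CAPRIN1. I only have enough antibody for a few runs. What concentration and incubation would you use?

Most people reach for 500 µM, or find the half-maximal dose in vehicle-treated cells. Both overshoot, because enzalutamide makes granules easier to trigger and AR's influence disappears past about 100 µM.

Spend one run on control-siRNA cells at 0, 10, 20, 50 and 100 µM for 60 minutes, with and without enzalutamide. Pick the smallest dose that clearly works only with the drug, probably 20 µM. Then compare knockdown with control under that combination at 30, 60 and 75 minutes. Look for a lag that closes around 75, adjusting these lightly tested times to your controls.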